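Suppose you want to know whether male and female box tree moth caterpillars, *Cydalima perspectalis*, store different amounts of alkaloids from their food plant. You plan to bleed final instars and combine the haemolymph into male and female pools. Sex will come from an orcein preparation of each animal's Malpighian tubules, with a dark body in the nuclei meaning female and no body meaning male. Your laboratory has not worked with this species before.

**1. Does a well-stained slide with no body justify adding a sample to the male pool?**

Not yet. The body consists of copies of the female's W chromosome, but a bigger, more polyploid nucleus does not always contain a bigger body. Female *Lobesia botrana* have one clear body as third instars, a tiny one as fifth instars, with some nuclei showing none, and several fragments as adults. My own guess is that transcribed stretches of the W prevent the copies from packing together. Whatever the reason, good staining does not stop those female nuclei from looking male. Should box tree moths do the same, females could enter the male pools and blur a real difference in alkaloids.

**2. Could success in a related moth settle the matter?**

No, because close relatives differ. *Grapholita funebrana* retains one large body at high ploidy, whereas its congener *G. molesta* has a relatively small one in fifth instars. Young larvae are the sensible starting material in an unfamiliar species, but this project needs final instars, so the scoring has to be tested at that stage.

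**3. What should you do before pooling?**

If young larvae are available, begin with them to learn what the body looks like, alongside independently sexed controls of the same age. Fix the tubules briefly in Carnoy fixative, then stain with 1.5% lactic acetic orcein.

Next, dissect final instars until you have about 20 with ovaries and 20 with testes. Prepare their tubules in the same way and conceal the labels. Score about 30 nuclei per animal, then reveal the sexes and compare the fractions of nuclei with a body.

Accept slide-based calls only if females and males form cleanly separated groups. Failing that, see whether you can sex every donor by its gonads during dissection. Freeze each haemolymph sample in its own tube, and pool only after one of these routes has established the donor's sex.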